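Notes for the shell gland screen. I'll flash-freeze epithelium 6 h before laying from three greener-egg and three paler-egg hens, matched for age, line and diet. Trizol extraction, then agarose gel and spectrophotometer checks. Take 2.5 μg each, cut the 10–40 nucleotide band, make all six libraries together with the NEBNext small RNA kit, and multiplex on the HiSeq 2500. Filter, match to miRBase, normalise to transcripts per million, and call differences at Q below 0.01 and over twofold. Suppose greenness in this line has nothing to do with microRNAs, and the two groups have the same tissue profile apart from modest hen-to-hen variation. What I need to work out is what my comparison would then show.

Small RNA sequencing counts molecules that have been ligated to two adapters, reverse transcribed and amplified. Ligation efficiency depends on each microRNA's sequence and structure, so some are overrepresented and others underrepresented, sometimes by tenfold or more. Read counts are therefore an imperfect guide to whether one microRNA is more abundant than another.

Could that distortion create a difference between greener and paler hens? It would have to act differently on the two groups. Here each microRNA is compared with itself, across libraries made together from equal inputs with one kit and sequenced as a multiplex. Its bias is essentially the same in all six and cancels in the ratio. Normalisation handles differences in depth, and the remaining preparation noise has no reason to follow egg colour.

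The comparison should therefore show no differentially expressed microRNAs, or at most a stray borderline call. The same abundant microRNAs should dominate every library, the group averages should lie along the diagonal of a scatter plot, and the hens should not cluster consistently by colour. Some scarce microRNAs will exceed twofold through sampling noise, but should fail Q below 0.01 when the counts are tested with hens as the replicates.

I would record that as no detectable association between shell gland microRNA abundance and greenness at 6 h before laying, with three hens per group giving sensitivity mainly to large differences.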